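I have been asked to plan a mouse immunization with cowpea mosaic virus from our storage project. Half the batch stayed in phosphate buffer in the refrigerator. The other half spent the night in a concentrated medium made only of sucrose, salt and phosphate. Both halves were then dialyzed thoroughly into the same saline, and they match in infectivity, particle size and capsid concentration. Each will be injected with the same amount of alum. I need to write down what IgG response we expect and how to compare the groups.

An IgG titer reflects everything in the syringe, including leftovers from storage. If this virus had come out of a poly(lysine)/poly(glutamate) coacervate, I would expect less IgG despite full infectivity, since carried-over polypeptides might cover epitopes or compete for alum. But our medium never contained polymers, and dialysis has put both halves in the same vehicle. My working expectation is therefore similar responses. I will match doses, titrate the sera against native virus, and report the ratio of geometric mean titers with its confidence interval, as usual.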